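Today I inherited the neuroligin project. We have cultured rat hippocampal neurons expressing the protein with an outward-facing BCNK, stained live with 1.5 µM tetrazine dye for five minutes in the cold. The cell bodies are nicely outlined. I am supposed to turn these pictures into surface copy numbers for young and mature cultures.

I need the labeled fraction first. Solution kinetics would mislead me, since cell labeling spurts for 1-2 minutes and then drags, perhaps reaching a fifth. More dye could hurt the neurons and, like extra time or warmth, buys little. Other labs' experience varies, so I'll check both ages.

I'll add cytoplasmic eGFP and calibrate its brightness, and that of BCNK-reacted dye, by fluorescence correlation spectroscopy. Mean membrane counts divided by (pixel dwell time × brightness) give molecule numbers. After dividing eGFP's by 0.8 for dark copies, the dye-to-eGFP ratio is my fraction.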